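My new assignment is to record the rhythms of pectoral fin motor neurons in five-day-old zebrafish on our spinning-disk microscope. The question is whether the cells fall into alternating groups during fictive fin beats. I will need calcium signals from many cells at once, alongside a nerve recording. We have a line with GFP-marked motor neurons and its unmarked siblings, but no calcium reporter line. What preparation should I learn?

My instinct is to dissect down to the fin nerves so dye can reach them, but that could be difficult surgery for nothing. In the midbody at this age, skinning alone lets an AM ester dye label most nearby motor neurons. With Rhod-2, that means about 85%, with around 5% of dyed cells off target. The fin is a different region, so I need to test it.

I'll dissolve 50 µg of Rhod-2 AM in 20 µL of 1:4 Pluronic F-127:DMSO and dilute it 1:50. I'll anesthetize a few GFP larvae, remove just the skin over the fin muscle, bathe for an hour, and rinse thoroughly in zebrafish Ringer's. Then I'll count overlap in stacks through the fin pool.

Fresh dye and fuller skinning might rescue sparse labeling, while gentler skinning and longer rinsing might reduce stray cells. Failing that, I'll request a genetically targeted indicator. If roughly 80–90% of GFP cells load and only about 5% of dyed cells lack GFP, I'll leave the muscle alone and record from unmarked siblings with Calcium Green-1 AM.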